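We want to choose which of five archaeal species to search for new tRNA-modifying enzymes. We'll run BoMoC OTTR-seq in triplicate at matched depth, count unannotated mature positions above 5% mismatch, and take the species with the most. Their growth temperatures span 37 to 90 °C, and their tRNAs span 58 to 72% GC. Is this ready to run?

Your score adds up rare positives from thousands of chances, with no allowance for false ones. Such totals grow with the opportunities for error. Animal surveys overstate occupancy for this reason, as misplaced calls and old droppings each contribute a few false presences.

Your most misleading signs are G and C, whose background in this assay often exceeds 5% without any apparent modification. Every count is liable to be inflated, and a species could win just by having more G and C.

Replace the single cutoff first, because even base-specific significance testing won't rescue it. Count sites above 10% for G/C or 5% for A/U, with adjusted p < 0.05 against each base's 75th-percentile rate. Rank species on those, and tally weaker significant sites separately as moderate-confidence.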